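To measure fat trapped in a fly larva's gut, physiologists halt its export by disabling the trafficking protein dynamin. Droplets crowd the cells within six hours. After a day they have dwindled, possibly because absorption also fails. One intervention can thus support opposite stories, depending on when somebody looks.

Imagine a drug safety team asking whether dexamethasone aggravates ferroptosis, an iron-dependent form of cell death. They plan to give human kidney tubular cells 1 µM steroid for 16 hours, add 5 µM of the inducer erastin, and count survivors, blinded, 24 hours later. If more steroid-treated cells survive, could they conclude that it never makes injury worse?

That would stretch one observation across an entire response, although slower consequences can bury faster ones. The survivor count is the equivalent of the day-old gut, and the vanished droplets correspond to an early excess of deaths that the team would overlook.

Dexamethasone can indeed produce more death at 16 hours and less at 24, though this is known from just one line. It depletes the antioxidant glutathione, but its receptor also induces the iron-storage protein ferritin, which probably wins out later.

The team could claim protection at 24 hours only. To say more, they should compare survival repeatedly, from the first deaths until most controls have died, and state the direction each time. They should also measure glutathione, ferritin and reactive iron in both phases. Ferritin alone won't do, because it rises even while the cells are more vulnerable.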